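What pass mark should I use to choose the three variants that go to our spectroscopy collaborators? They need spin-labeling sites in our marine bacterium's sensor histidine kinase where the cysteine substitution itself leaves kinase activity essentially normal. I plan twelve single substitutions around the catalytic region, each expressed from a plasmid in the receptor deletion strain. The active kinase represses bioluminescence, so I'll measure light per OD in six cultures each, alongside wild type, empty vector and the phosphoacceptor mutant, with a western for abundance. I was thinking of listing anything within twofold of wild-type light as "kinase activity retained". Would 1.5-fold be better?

The phosphoryl group passes from ATP to the kinase's histidine and then, directly or through a relay, to a response regulator that ultimately shuts off light production. The collaborators care about the first step, whereas the luminometer reports the last.

Several ambiguities along that route are already covered. The deletion removes the chromosomal receptor, empty vector shows what other phosphate donors contribute, and the phosphoacceptor mutant shows whether repression needs the normal route. The western identifies unstable variants, and six cultures should give reasonable precision.

Once on the regulator, however, the phosphoryl group can also be removed, and many sensor kinases promote that removal themselves. Its level reflects the balance of both activities. A substitution near the catalytic region could weaken kinase and phosphatase together while leaving light almost unchanged.

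The next step is a greater concern. Once enough regulator is phosphorylated to repress the light genes, additional phosphorylation has little visible effect. Plasmid expression may supply much more kinase than this requires. If, for illustration, a tenth of normal activity gave full repression, a variant that had lost 80 percent would look like wild type, with a normal western and tight replicates. Saturation is not established here, but none of the controls excludes it, because they mark only full and absent activity. Tightening twofold to 1.5-fold cannot separate variants on the same plateau, and could reject good ones through noise.

Neither pass mark therefore supports the claim of essentially normal kinase activity. Keep twofold as a coarse filter, labeled "represses luminescence in vivo", and choose the final three by measuring initial autophosphorylation rates of the best-expressed survivors beside wild type at equal protein concentration. Spectroscopy will probably require purified protein anyway, so much of the preparation carries over. Send the three closest to wild type, provided they fall within a tolerance agreed with the collaborators, such as 70 to 130 percent. If fewer qualify, test the remaining survivors or new sites before filling the list.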